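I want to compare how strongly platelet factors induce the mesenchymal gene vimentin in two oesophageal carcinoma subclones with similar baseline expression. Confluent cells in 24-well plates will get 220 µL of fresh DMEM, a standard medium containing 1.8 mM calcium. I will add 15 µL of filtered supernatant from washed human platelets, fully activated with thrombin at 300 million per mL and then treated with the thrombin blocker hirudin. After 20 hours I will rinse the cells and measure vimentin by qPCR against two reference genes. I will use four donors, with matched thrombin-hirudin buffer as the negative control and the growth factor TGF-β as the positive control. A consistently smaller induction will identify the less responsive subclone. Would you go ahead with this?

Adding platelet supernatant to calcium-containing medium makes me think first about clotting, since a fibrin film could alter how the cells behave. Washing removes most plasma, though some remains and platelets release their own fibrinogen. Putting 15 µL into a final 235 µL dilutes everything about sixteenfold. Even one percent plasma carryover, at 3 mg/mL fibrinogen, would contribute only about 2 µg/mL, with platelet stores adding a similar amount. That is too little for a meaningful gel, especially with hirudin present.

Thrombin could also signal directly to the carcinoma cells if a little escaped inhibition. Hirudin binds it extremely tightly, however, and the complex should remain largely intact after this dilution. The scarce prothrombin left after washing offers little scope for generating more. Any remaining effect of the added reagents should appear in the matched buffer control, against which each subclone's induction is measured.

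Then I wonder whether the dose is sufficient. Each well receives the secretions of 4.5 million platelets, equivalent to about 19 million per mL. At a few tens of nanograms of TGF-β per billion platelets, that gives something approaching 1 ng/mL. Much of it is latent, so the subclones might differ in activating it as well as sensing it. Both are legitimate parts of responding to platelet factors, which is the question being asked, and the positive control will show whether each can induce vimentin at confluence within 20 hours.

Lastly, filtered supernatant may retain small vesicles carrying platelet RNA, and qPCR detects tiny amounts. But platelets contain roughly a thousandth as much RNA as nucleated cells, only a fraction would pass into the filtrate, and the wells are rinsed. Against a confluent monolayer, that should scarcely move vimentin or either reference gene. Similar baselines also keep the fold changes comparable.

None of these concerns looks large enough to reverse the ranking, and I am reasonably confident that a consistent difference across four donors would be real. I would run the experiment as described.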